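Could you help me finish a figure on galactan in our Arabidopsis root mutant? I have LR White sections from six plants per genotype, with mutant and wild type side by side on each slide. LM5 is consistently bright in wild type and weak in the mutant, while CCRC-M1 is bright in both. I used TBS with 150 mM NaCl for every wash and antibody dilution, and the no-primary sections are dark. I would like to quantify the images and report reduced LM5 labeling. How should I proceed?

Fluorescence in these images arises when a primary antibody finds an exposed glycan at the section surface and stays bound through the washes and secondary incubation. A weak signal can therefore reflect either few accessible epitopes or poor retention of antibody. Retention is a concern when LM or JIM antibodies go through the 500 mM NaCl buffer used for the CCRC series, where informal experience favors dropping to 100 mM.

Your TBS contains only 150 mM, so that concern does not apply. The bright wild type also shows that LM5 and its secondary work on those very slides. Keep your protocol and analyze the images you have.

1. Confirm that both genotypes were imaged with identical settings for each antibody, and that the bright walls are not saturated.
2. Match sections by distance from the root tip, since galactan labeling changes with development.
3. Outline the same cell types in each root, preferably on a bright-field image with the genotype hidden. Selecting walls by LM5 brightness would leave out the weakest ones.
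4. Measure mean wall fluorescence and subtract the value for matching walls in no-primary sections of the same genotype.
5. Average the sections from each plant, giving six independent values per genotype.
6. Plot those values and estimate the difference with a confidence interval, allowing for pairing by slide. Treat CCRC-M1 the same way in its own panel.
7. Show representative images with identical display ranges, and state the buffer, antibody dilutions and exposure.

If the measurements bear out what you see, report that the mutant has less accessible LM5 epitope. Masking or altered substitution could produce that pattern too, so a claim about total galactan would need chemical analysis. The figure you propose needs no relabeling.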